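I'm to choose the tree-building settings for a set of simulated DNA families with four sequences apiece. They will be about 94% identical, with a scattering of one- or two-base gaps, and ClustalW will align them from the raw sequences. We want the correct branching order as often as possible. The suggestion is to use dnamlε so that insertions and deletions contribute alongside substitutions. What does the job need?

My instinct is that sequences this close should be easy to align, making the gaps free extra evidence. That instinct fails here. Given true alignments, dnamlε gets up to about a fifth more trees right than an analysis that treats gaps as missing. Given ClustalW's alignments, it finishes level or slightly behind. Alignment error consumes the entire benefit, even when the sequences evolve just as the model assumes.

Would anything change my mind? At around 96% identity, with substitutions and gaps each near 2%, the model holds a slim lead, but our families will be more divergent than that. If we also wanted relative branch lengths, I would keep it, because with indels this short it still cuts error by about a tenth on a score combining lengths and topology. We only want to know which sequences pair together.

So I will align each family with ClustalW, retain all the columns, code each gap as an unknown base, and infer the maximum-likelihood trees from substitutions alone.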